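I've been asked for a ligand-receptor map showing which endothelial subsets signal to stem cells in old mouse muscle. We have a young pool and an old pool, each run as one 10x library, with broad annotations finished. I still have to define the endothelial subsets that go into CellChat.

CellChat will trust my labels, even if an "old" subset merely reflects library preparation. Cmss1 and Cdk8 can climb across an entire library and split clusters, so I'll withhold them from the variable features, along with Gm42418, Malat1 and my routine exclusions. They don't affect every dataset. To see what affects ours, I'll first contrast old with young within endothelium, stem cells, macrophages and fibroblasts. Miscellaneous genes shifting over twofold in one direction everywhere also come out before PCA. Coherent programs stay, since aging can act broadly, and only replicates could settle that.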